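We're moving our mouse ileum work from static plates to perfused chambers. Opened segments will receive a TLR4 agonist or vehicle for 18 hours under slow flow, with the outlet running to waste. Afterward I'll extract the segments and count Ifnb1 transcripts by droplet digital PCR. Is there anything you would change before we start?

Replace the waste bottle with a chilled collector. Ileum loses villi overnight, and those fragments may hold the only detectable induction, which digital PCR cannot recover from the remaining wall. Pellet the outflow periodically and the chamber rinses at harvest, trying 500 × g for five minutes at 4 °C. Lyse pellets promptly and assay them apart from the segment. Match treated and vehicle chambers by mouse and Peyer's patch status, since villi from patch-bearing tissue can respond more. This recovery is unvalidated under flow, so first confirm that you obtain villi and intact RNA.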